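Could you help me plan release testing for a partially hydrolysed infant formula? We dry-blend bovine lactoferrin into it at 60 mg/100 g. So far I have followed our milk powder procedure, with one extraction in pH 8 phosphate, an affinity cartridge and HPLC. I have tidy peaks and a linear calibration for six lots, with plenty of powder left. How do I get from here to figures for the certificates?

Your peaks come from lactoferrin that both left the powder and bound to the heparin in the cartridge. Food components can hold it back, and calcium inhibits capture. External standards reveal neither loss.

Measure spike recovery before certifying anything. Plain pH 8 phosphate often works well, but with partially hydrolysed formula some laboratories recover nearly everything and others about half. The cause is untested.

1. Weigh unspiked portions and portions spiked at 30, 60 and 120 mg/100 g.
2. Homogenise in warm 0.2 M phosphate at pH 8, check the pH and centrifuge. Extract the residue again and pool the extracts.
3. Load the aqueous extract onto heparin, wash, and elute with buffer containing 1 M NaCl.
4. Separate on wide-pore C4 using water and acetonitrile, each with 0.1% trifluoroacetic acid. Read at 280 nm against 10–250 µg/mL standards, requiring r² of at least 0.995.
5. Calculate mg/100 g as C × V × D / (10 × m), where C is eluate concentration in µg/mL, V is eluate volume in mL, D is total extract volume over volume loaded, and m is grams of powder.
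6. Calculate percentage recovery as 100 × (spiked result − unspiked result) / amount added.

Below about 90%, repeat with fresh phosphate containing 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20, adjusted last to pH 6.0. Include all four, since they work best together. Binding tolerates this much urea, but recovery with the mixture declines towards pH 8. As your formula is below 100 mg/100 g, allow two or three extractions.

This recipe rests on one laboratory's evidence, so confirm that standards bind and repeat your spikes. If losses persist, spike before and after extraction to separate extraction losses from column losses. Report heparin-binding lactoferrin, because fresh spikes cannot vouch for protein denatured during manufacture.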